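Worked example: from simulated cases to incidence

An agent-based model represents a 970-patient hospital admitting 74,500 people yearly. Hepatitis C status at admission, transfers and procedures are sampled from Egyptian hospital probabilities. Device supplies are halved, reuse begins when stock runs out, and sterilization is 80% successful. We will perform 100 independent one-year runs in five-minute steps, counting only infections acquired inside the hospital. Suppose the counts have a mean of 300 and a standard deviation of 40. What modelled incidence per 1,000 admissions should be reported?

Incidence is the mean number of hospital-acquired infections divided by yearly admissions, so 300 ÷ 74,500 × 1,000 = 4.03 per 1,000.

Because each run is random, we should ask whether 100 runs are enough to settle that mean. The runs are independent, so the standard error is 40 ÷ √100 = 4 cases, or about 1.3% of the mean. A 95% interval is therefore roughly 292 to 308 cases, which corresponds to 3.9 to 4.1 per 1,000. Quadrupling the runs would halve that width but would almost certainly leave the estimate at about 4, so 100 is enough.

The standard deviation describes something different, namely how much individual simulated years vary, and converts to 0.54 per 1,000.

For this scenario of halved supplies and 80% successful sterilization, report **a modelled incidence of 4.0 hospital-acquired hepatitis C infections per 1,000 admissions (95% Monte Carlo confidence interval 3.9 to 4.1).**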